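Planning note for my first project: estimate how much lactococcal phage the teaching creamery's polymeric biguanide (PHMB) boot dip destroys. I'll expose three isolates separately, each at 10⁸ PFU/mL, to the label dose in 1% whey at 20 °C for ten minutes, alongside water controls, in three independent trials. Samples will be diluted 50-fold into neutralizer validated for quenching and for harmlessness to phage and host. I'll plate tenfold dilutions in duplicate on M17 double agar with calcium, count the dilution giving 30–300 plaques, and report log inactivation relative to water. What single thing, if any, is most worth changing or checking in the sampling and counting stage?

Let's follow a sample from tube to plate. Continued killing after ten minutes would exaggerate the effect, but we have validated quenching and shown that the neutralizer spares phage and host. Calcium supports infection, and three independent trials give us a reasonable view of variability.

Next we check the range. Diluting 10⁸ PFU/mL 50-fold leaves 2 × 10⁶, so, assuming we plate 0.1 mL starting with the undiluted neutralized sample, 30 plaques corresponds to about 3.8 logs of reduction. That is useful for a boot dip, and we can report anything greater as a bound.

Now we ask what a missing plaque means. PHMB is a polycation, while phage particles and whey proteins generally carry negative charge near neutral pH, so it can bind them into clumps. At our titer, collisions between phage alone should cause only modest losses in ten minutes, but whey supplies far more material to form flocs and trap them. Those flocs can settle away from our pipette, and one carrying many live phage still makes just one plaque. We would score both effects as destruction.

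Do our controls catch that? The water control has no PHMB to cause clumping. Neutralizer validation usually adds phage to disinfectant that is already quenched, so it doesn't show that existing clumps come apart. Dilution into neutralizer might disperse them, but we don't know that, and duplicate plates could agree closely either way.

The risk most worth checking is therefore that aggregation inflates the apparent kill. In one pilot with each isolate, we mix the exposure tube thoroughly, sample into neutralizer, and titer with and without a dispersal step, such as added salt and Tween with gentle agitation, treating the water controls identically. If only the PHMB counts rebound, we adopt that step throughout. Otherwise we proceed as planned, reporting loss of recoverable infectivity.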